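What else does an inhibitor switch off? I've been reading about S0859, used to block bicarbonate transporters in neurons. At a working dose it can also silence GABA-A receptors, so the transporters get credit for changes that the receptors caused. Any readout fed by two affected processes invites that mistake.

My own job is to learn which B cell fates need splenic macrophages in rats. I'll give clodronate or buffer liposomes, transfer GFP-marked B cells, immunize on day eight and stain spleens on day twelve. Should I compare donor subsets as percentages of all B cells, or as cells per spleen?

I too would be assigning a treatment's whole effect to its intended target. Macrophages correspond to the transporters, and B cell abundance to the receptors. In mice, clodronate can greatly shrink the entire splenic B cell pool, even twelve days on, for unknown reasons. Counts would then suggest that priming had failed for every fate. Labs disagree, and in rats it's only a suspicion, so I need to look.

Unlike the receptor effect, this one may be removable by division. I'll bead-count total B cells and report any loss separately. If the pool shrinks, I'll compare each donor subset as a percentage of B cells in the same spleen, provided that unimmunized recipients show similar donor frequencies under both treatments. If their absolute donor numbers match instead, I'll use counts.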